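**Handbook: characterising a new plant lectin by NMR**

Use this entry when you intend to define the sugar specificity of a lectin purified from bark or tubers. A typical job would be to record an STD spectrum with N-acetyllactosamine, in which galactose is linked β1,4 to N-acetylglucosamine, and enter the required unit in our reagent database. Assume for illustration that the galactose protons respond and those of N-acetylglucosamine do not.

1. **Obtain methyl β-galactoside and the β1,3 isomer, lacto-N-biose, before entering "galactose".** Lack of signal does not show that a residue can be removed. In New Jersey polyomavirus VP1, the silent second sugar of 3′-sialyllactose forms nearly a third of the interface, and the terminal sugar's methyl glycoside shows no binding detectable at 2 mM. How widely this extends is unsettled, so check each lectin as follows.

2. **Begin with 27 µM protein in D2O buffer and 2 s saturation.** These settings work for VP1. Confirm that they give clear signals with your parent glycan, or later blanks will mean nothing.

3. **Run the methyl glycoside alone at 2 mM.** This is the most important sample, because it asks directly whether the terminal sugar binds without its neighbour.

4. **If it gives no signals, add N-acetyllactosamine to the same tube.** A response from the parent rules out inactive lectin or a failed acquisition.

5. **Run the two linkage isomers together at 1 mM each.** A preference shows that the attachment of the terminal sugar matters. Find a resolved galactose resonance for each beforehand. The Neu5Ac equatorial H3 marker used for sialosides is unavailable here, so use separate tubes if the peaks overlap.

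6. **Repeat any unresponsive isomer on its own.** In a mixture, the stronger ligand may keep the weaker one out of the site.

7. **Attach a concentration to each negative.** Enter "binding not detectable at 2 mM", for example, since the experiment can miss weaker interactions. Leave the minimal ligand unnamed if the glycoside fails, pending further evidence such as a complex structure.

8. **Make the database entry.** Record galactose as sufficient if its glycoside binds, or if both isomers bind and a structure shows that only galactose is contacted. In every other case, record N-acetyllactosamine with its β1,4 linkage.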